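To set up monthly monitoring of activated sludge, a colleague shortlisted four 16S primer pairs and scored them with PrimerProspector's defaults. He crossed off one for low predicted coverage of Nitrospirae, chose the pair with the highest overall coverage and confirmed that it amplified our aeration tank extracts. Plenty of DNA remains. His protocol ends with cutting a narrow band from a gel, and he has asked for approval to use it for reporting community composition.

His choice may be good, but nothing yet shows that it gives accurate proportions. A group's read share depends on its amplification relative to everything else in the sludge. The rejected pair could yield too few Nitrospirae, about the right share, or too many. I recommend the following work, of which steps 3 and 4 matter most.

1. Score all four pairs against a current database by total mismatch counts as well as weighted scores. The more lenient counts may be closer to what sequencing shows. Keep pairs with predicted gaps in contention.

2. Sequence identical replicated extracts with every pair, using the conditions intended for monitoring.

3. On those extracts, run qPCR for total bacteria, the dominant groups, Nitrospirae and anything else flagged. Calibrate with plasmid standards and check efficiencies and melting curves. Divide group copies by total copies, preferably trying two total-bacteria assays.

4. For every pair, divide each group's read share by its qPCR share, and calculate the rank correlation across groups. Take a ratio of 2 as seriously as a ratio of 0.5, provided the departure exceeds replicate variation. An excess in one group can explain apparent shortages elsewhere.

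5. Classify the reads in each amplicon length peak before adopting the narrow gel cut. Many Alphaproteobacteria give shorter products across V3, so he could be discarding real community members.

6. Select the pair with the best combination of qPCR agreement, richness at equal read depth, reproducibility and few organelle reads. Since qPCR primers are also imperfect, investigate consequential disagreements with a mock community or shotgun data.

The evidence that predicted shortfalls can become excesses is narrow, comes from soil and establishes no mechanism or correction factor. This pilot will show what holds in sludge. Mismatches near the 3′ end can still cause losses, so he should repeat the check if he raises the annealing temperature.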